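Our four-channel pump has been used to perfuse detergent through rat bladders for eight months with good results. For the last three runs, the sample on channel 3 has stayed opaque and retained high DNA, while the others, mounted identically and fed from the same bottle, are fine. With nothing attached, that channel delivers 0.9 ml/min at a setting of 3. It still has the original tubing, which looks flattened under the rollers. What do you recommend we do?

Replace the tubing on channel 3. After eight months under the rollers, it no longer springs open to refill, so that bladder is getting too little detergent. If the setting means 3 ml/min, it is delivering only 30% of the intended flow. I'd change all four channels together, using the same material, bore and wall thickness, since any other original tubing is probably close behind.

Run water through the new tubing for 15 to 30 minutes to bed it in, then weigh five minutes of output from each channel. At 3 ml/min you should collect about 15 g, with the channels within 5 to 10% of each other. Repeat with the cannulas attached.

If channel 3 is still slow, swap its cassette with a good one. If the fault follows the cassette, adjust its tension or replace it. If it stays put, have the pump head serviced and use the other three channels meanwhile.

Exclude the three failed bladders, and check the DNA results from earlier channel 3 samples, because the flow probably fell gradually. From now on, release the cassettes between runs, measure the flow before each batch, and change tubing when it drops by about 10%.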